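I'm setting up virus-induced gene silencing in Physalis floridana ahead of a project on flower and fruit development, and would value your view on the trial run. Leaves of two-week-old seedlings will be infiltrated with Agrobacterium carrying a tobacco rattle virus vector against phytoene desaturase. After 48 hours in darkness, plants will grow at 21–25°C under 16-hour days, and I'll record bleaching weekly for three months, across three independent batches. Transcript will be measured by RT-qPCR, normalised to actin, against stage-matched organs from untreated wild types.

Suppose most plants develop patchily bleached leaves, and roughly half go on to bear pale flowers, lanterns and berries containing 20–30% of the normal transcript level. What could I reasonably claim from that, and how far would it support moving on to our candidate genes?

The main thing to weigh is that your treated plants differ from untreated wild types in more than silencing. They also carry a virus, and bleached leaves supply less sugar, so either could reduce fruit set, berry size or seed filling. That would matter if you attributed a developmental defect to a gene. This trial, though, asks only whether silencing reaches the reproductive organs. The damage would have to prevent those organs from forming, or mimic silencing in them. In your scenario they do form, and tobacco rattle virus symptoms are usually mild and unlikely to produce both the characteristic bleaching and a large fall in the targeted transcript.

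Infection or bleaching could also shift actin expression. To explain your result alone, however, actin would have to rise roughly three- to fivefold across several stage-matched organ types. A smaller shift is plausible and would affect the exact percentage, but the pale tissue is independent evidence of knockdown.

You could therefore reasonably claim that the method gives systemic, partial silencing in Physalis floridana that persists into flowers, lanterns and berries in roughly half of treated plants, with about 70–80% less transcript in visibly affected organs. That is good support for moving on to your candidates, although efficiency will vary by target, and genes acting early will need knockdown confirmed in young buds. Infiltrate at least twice as many plants as you need silenced, use gene-specific fragments, and measure transcript in the organs you score, since silencing will be patchy and no longer marked by colour. Once development is the readout, compare against plants carrying an empty or neutral-insert vector, and keep phytoene desaturase plants alongside as a separate positive control.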